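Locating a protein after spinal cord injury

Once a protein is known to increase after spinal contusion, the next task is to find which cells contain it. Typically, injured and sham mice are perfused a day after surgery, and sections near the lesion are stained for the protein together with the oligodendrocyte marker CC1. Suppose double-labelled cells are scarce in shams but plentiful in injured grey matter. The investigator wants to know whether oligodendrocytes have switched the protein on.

Such images can arise in two ways: oligodendrocytes gain the protein, or neurons containing it gain CC1 labelling. Grey matter neurons near a contusion can become CC1-positive by 24 hours, even while the marker behaves normally in shams and injured white matter. Neither therefore validates it here.

Evidence for this is limited, so check your own sections. Add NeuN to reveal neurons, accept only cells with both CC1 and nuclear SOX10 as oligodendrocytes, and repeat the comparison. Until then, describe the grey matter cells as unidentified and possibly neuronal.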